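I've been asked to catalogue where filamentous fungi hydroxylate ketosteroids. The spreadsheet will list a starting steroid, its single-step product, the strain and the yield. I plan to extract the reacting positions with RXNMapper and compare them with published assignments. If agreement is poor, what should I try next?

Each product will have one more heavy atom than its recorded input. A matching procedure with no true partner for something may settle on a false one, and then describe a rearrangement that never happened.

For me, that would mean a ketone oxygen paired with the new hydroxyl. I'd get spurious sites at the ketone, and might blame the published assignments.

This is probably why RXNMapper trails maximum common substructure (MCS) alignment on drug metabolites, getting roughly half exactly right instead of two-thirds. I can only suspect the same for fungal steroids. Nor should I dismiss learned mappers generally, since LocalMapper keeps level with MCS.

So I'll first inspect partly correct labels for relocated ketone oxygens. Then I'll realign with MCS, mark the carbon gaining oxygen, and score exact and partial agreement separately. If I'm right, the ketone labels should disappear and exact agreement should rise.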